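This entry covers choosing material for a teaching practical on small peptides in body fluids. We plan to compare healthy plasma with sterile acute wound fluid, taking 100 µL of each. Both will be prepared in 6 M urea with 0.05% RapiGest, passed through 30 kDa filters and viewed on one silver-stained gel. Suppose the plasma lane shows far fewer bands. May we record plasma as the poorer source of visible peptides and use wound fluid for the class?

Yes, take the gel at face value. A sparse lane calls for re-extraction when acute wound fluid has been filtered in urea alone, which gives fewer bands than urea with an additive. Here both fluids receive RapiGest from the outset, and healthy plasma does give fewer bands than wound fluid under those conditions. Follow the normal procedure.

1. Measure out 100 µL of each thawed fluid. Matching the starting volumes lets you compare the fluids volume for volume.
2. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with enough RapiGest for 0.05% in the mixture. Use one batch of buffer so that both tubes receive the same treatment and reach 6 M urea.
3. Keep both tubes at room temperature for 30 minutes. This allows the proteins the same time to denature.
4. Centrifuge through rinsed 30 kDa regenerated cellulose filters at 14,000 g for 30 minutes. The membrane holds back large proteins that would otherwise dominate the lanes.
5. Wash each filter with 100 µL of extraction buffer and add the wash to its filtrate. This collects small material left in the device.
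6. Load equal volumes side by side on a 10–20% Tricine gel, with a low molecular weight marker. Tricine gels resolve the small species that the class needs to see.
7. Silver-stain the gel in one piece. Band intensity depends on development time, so the lanes must be developed together.
8. Photograph the gel and write down the preparation beside the result, so that the next demonstrator can reproduce it.

With the lanes as supposed, no further extraction is needed. Record that plasma gives fewer stainable peptides than wound fluid in this preparation, and set aside wound fluid for the practical, keeping plasma as the contrasting lane.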